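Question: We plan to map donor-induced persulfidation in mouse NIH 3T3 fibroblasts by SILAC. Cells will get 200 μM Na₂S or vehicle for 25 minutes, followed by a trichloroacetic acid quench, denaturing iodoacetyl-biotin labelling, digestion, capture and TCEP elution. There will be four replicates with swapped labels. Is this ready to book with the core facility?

Best answer: People usually fret about thiol exchange during lysis, but your acid quench limits that. Look instead at the treatment, where everything hangs on a few minutes with a precursor. If the system has to turn what you add into something reactive, the nominal dose says little about how much reaches the target.

Your precursor is sulfide, which leaves reduced thiols alone unless some oxidation occurs. In HEK293 cells, your dose for 30 minutes can produce next to no site-level increases, although polysulfide raises most sites. The missing oxidation is probably involved. If 3T3 cells behave similarly, you'll pay for a dataset that makes modifiable cysteines look inert. That's only a suspicion for your line, particularly as other groups see total persulfidation rise in other cells after 1 to 24 hours of sulfide, for reasons not yet sorted out.

Book a small pilot first. Run your Na₂S pulse and a positive control of 200 μM Na₂S₄ for 30 minutes, each against vehicle, through the whole workflow. Correct the ratios using non-cysteine peptides from the unenriched input. If both donors shift the distribution, proceed and keep the control. If neither does, troubleshoot. If only Na₂S₄ does, map with that, or test other sulfide doses and longer exposures if sulfide is what you care about.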